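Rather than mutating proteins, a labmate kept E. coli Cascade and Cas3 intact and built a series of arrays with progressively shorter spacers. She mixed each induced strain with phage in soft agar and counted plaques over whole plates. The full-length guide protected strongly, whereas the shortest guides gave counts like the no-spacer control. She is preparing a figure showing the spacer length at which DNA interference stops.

The figure currently shows where phage protection stops. Shorter guides might still interfere, because plaques can form normally despite a weak defence, probably through repeated rounds of infection. Whole-plate counting does not remove that problem.

I would transform every strain, including the full-length and no-spacer controls, with three compatible plasmids in parallel. One is empty, one bears the protospacer and a functional PAM, and one adds a known seed escape mutation. Induce cas and guide expression first, prepare at least three independent competent batches, and electroporate about 10 ng per aliquot.

Count selected colonies per microgram and plot I = log10(empty / target), calculated within batches, minus the no-spacer value. Expect about 2 for the full-length guide, and require escape to match empty everywhere.

Any reproducible, target-specific reduction counts as interference. Mark a length as undetectable only if its confidence interval includes zero and excludes a working margin of 0.5. The evidence for better sensitivity is thin and comes from other alterations, so check it with a known suboptimal PAM.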